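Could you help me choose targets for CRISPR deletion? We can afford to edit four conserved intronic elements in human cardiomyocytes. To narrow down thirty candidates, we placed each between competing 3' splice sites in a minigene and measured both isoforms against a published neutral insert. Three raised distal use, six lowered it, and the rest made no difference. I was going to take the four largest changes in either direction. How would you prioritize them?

Rebuild your baseline from six to nine unrelated, length-matched controls before ordering guides. Your insert may have been cleared only of exonic enhancers and silencers, and could harbor an intronic element suppressing the intron-proximal site. If so, your unchanged candidates may be suppressors, and you could spend edits on apparent enhancers that do nothing.

1. Screen old and new controls, with junctions, against exonic motifs and complete conserved intronic motif families.
2. Transfect them in triplicate beside the candidates. You need the whole panel because some controls are active without any recognized motif.
3. Work out distal / (distal + proximal). Reclassify controls only when a motif match and its predicted shift coincide, disclose this, and show other outliers.
4. Test candidates against the remaining controls' mean at p below 0.01, weighing effects against variation between controls.
5. Favor large effects, and among suppressors, those that also exceed your most suppressive remaining control.

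Your present data cannot prove this bias, but the panel will measure it. Effects vary with position and cell type, so the deletions must still establish native function.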